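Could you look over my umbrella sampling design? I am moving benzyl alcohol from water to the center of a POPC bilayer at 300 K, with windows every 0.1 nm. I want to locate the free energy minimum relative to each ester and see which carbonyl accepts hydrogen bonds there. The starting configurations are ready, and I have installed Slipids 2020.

Biased sampling inherits the lipid model's geometry. Despite better headgroup and glycerol order and an unchanged area, your release has about fourfold worse sn-1 order error than original Slipids, and its esters overlap.

Before launching windows, simulate alcohol-free bilayers with each. Measure ester distances from the midplane, requiring |z(sn-2)| − |z(sn-1)| to be positive beyond its block error. Check S = ⟨3cos²θ − 1⟩/2 against NMR, where θ separates each C–H bond from the normal, and flag sn-1 C2 or C3 hydrogens differing by over 0.02. Expect the original to win. Solute evidence is lacking, so duplicate the windows around your minimum with both.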